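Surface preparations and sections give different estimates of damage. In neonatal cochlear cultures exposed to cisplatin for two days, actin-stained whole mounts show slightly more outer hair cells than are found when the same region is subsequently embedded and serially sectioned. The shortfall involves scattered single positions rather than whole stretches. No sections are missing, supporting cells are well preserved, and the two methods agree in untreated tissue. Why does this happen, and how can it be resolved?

The likeliest explanation is that cisplatin has decapitated some outer hair cells, leaving the actin-rich cuticular plate and bundle in the reticular lamina with no body beneath. The whole mount scores that position as occupied, while sections show no cell. A small excess at scattered single positions fits this well, and agreement in untreated tissue argues against a general counting error. Preserved supporting cells do not exclude it, since they can hold the remnant in place.

You can test this before embedding. Label with phalloidin, myosin VIIa and DAPI, collect confocal stacks at about 0.5 µm steps, and inspect each position in orthogonal views, since a projection can place a bundle over a neighboring body. An actin cap with no nucleated body beneath it confirms the explanation. Map these positions against a landmark so that you can find them in the sections.

If the disputed cells instead have complete bodies before embedding, shrunken or displaced cells are probably being missed in the sections or lost in processing. Recheck adjacent sections, and use 1 µm resin sections if they remain ambiguous.

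For intact survival, count only bundles attached to a labeled body with an intact nucleus, in treated and control cultures alike. Record apical remnants separately, and likewise bodies without bundles, which may still be alive. That should bring the two methods into agreement and let you use double-labeled whole mounts alone for routine work.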